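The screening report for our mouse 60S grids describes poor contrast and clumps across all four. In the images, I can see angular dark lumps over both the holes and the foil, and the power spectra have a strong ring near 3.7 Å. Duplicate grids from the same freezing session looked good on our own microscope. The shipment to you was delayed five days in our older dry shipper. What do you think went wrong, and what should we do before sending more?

The grids most likely warmed and picked up frost during the delay. The 3.7 Å ring indicates crystalline ice, angular lumps on both holes and foil indicate surface contamination, and your good duplicates largely clear the sample. These four aren't worth collecting on.

Frost during our loading is also possible, so we'll check the shipper's arrival condition and other grids loaded alongside yours.

Before resending, charge the shipper for 24 hours, pour off the excess and weigh it daily to estimate its hold time. Borrow a newer one if it won't last at least ten days. Pack with dry tools under fresh nitrogen, include a temperature logger and ship early in the week. Send two or three of the good duplicates, if still stored cold, and keep the rest as backup.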